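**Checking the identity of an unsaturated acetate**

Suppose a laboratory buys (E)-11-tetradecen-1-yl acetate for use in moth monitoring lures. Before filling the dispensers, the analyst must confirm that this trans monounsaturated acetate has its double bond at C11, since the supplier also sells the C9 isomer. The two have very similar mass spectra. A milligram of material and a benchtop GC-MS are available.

Most analysts would begin by making the dimethyl disulfide (DMDS) adduct and reading its two main cleavage fragments. That is the right choice for this compound.

The point to check is where the acetate sits. When it is on the carbon directly adjoining the double bond, some trans monounsaturated fatty chains react sluggishly and, over four days at room temperature, give mainly two isomeric mono(methylthio) thioethers. Those products locate only a three-carbon allylic unit, and a second portion must be hydrogenated to find the oxygen and deduce the bond. Here the acetate is on C1, far from either candidate position. The double bond is isolated and forms the ordinary bis(methylthio) adduct, so hydrogenation would add nothing.

1. Run a little untreated material to record its retention time.
2. Place up to 1 mg in a screw-capped vial. In a fume hood, add 0.1 mL DMDS and 0.025 mL iodine in ether (60 mg/mL).
3. Close the vial and leave it overnight at about 40 °C, as is customary for simple unsaturated acetates.
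4. Cool it, then shake with 5% sodium thiosulfate until the iodine colour disappears.
5. Extract with hexane, dry the extract over sodium sulfate, and dilute it for injection.
6. Run GC-MS and find the adduct, which elutes well after the starting acetate. Addition of DMDS raises the molecular mass from 254 to 348. If much starting material remains, allow a longer reaction.
7. Read the fragments formed by cleavage between the two sulfur-bearing carbons. A C11 double bond gives m/z 89 and 259, and the latter can lose acetic acid to give 199. A C9 double bond gives 117 and 231. Each pair adds up to 348.

The sulfur-bearing carbons are those of the original double bond. Accept the labelled position if the main adduct gives the 89 and 259 pair.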